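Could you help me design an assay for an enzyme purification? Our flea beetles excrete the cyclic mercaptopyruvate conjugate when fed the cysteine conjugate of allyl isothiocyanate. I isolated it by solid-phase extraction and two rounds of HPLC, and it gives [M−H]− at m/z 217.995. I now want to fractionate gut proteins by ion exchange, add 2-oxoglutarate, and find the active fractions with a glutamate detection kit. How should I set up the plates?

Hold off on the kit, because it could miss your enzyme entirely. It assumes transamination, but your hydroxy product may have formed during isolation from a 4-amino analogue that keeps the cysteine nitrogen. That is documented only for sulforaphane in one beetle species, so test it first.

1. Inject fresh fecal extract without cleanup, beside a conjugate-free diet control. Look for m/z 217.011 eluting before your product, then see whether purification depletes it while 217.995 grows.
2. Feed conjugate prepared from [¹³C₃,¹⁵N]cysteine. Expect shifts of four daltons for the analogue and three for your product. Both will read nominal 221, so rely on retention times.
3. Incubate desalted gut extract with and without oxygen, and with and without keto acid, following both compounds over time.

If the nitrogen stays and turnover needs oxygen, screen your fractions by immediate LC-MS for both forms, with an L-amino acid oxidase as a plausible target. If even fresh samples and brief incubations lack the analogue, and turnover needs 2-oxoglutarate, your glutamate assay makes sense. Both activities could be present.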